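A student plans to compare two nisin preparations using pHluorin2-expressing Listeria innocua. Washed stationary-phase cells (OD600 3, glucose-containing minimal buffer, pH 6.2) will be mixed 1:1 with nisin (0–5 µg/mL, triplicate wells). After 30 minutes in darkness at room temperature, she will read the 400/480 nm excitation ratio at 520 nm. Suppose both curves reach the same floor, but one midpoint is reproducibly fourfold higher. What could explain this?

The excitation ratio reports cytoplasmic pH. Glucose-fed cells hold their interior above pH 6.2, and nisin pores let it fall towards that of the buffer. A shared floor is therefore expected whenever both preparations fully collapse the gradient, while the midpoint measures how much of each is needed to do so.

One possible distortion is the material accompanying the peptide. Nisin stocks are usually acidic, and crude preparations contain salt and milk or fermentation solids that could alter external pH or add fluorescence. To produce a fourfold shift, these would have to change the ratio substantially at intermediate doses. Their effect should be greatest at the highest dose, however, where the curves coincide. With matched diluents and a dense, fluorescent suspension, this is an unlikely explanation.

Another is loss of free peptide. Nisin adsorbs to plastic and binds to cells, which are at a final OD600 of 1.5, so the midpoint is specific to these conditions. With the same suspension and plasticware, these losses should be similar for both preparations. Unequal handling would have to remove roughly three quarters of one preparation, which is plausible mainly if it was stored very dilute or near neutral pH.

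The likeliest explanation is a real potency difference: the preparation with the higher midpoint supplies about a quarter as much activity per stated microgram. It probably contains less intact nisin, through lower purity, a different basis for the stated mass, or oxidation or degradation during storage. Commercial powders often contain only about 2.5% nisin, so the mass basis should be checked first. If the preparations are different variants, weaker lipid II binding or pore formation could also contribute. Measuring intact nisin by HPLC and replotting would separate these cases, since the curves will converge if content is responsible and remain apart if activity per molecule differs.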